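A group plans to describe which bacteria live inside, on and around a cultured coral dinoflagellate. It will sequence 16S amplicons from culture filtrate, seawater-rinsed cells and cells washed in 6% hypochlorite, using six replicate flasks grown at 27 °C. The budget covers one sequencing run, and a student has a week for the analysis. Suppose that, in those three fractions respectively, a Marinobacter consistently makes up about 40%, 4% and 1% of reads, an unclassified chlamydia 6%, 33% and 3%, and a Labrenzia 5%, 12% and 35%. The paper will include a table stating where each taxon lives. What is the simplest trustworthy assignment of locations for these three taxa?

It is tempting to put each taxon where its share peaks, with Marinobacter in the medium, the chlamydia on the surface and Labrenzia inside. That assumes hypochlorite destroys everything outside the cell and spares everything inside, so we should test it against these organisms.

The chlamydia is the difficulty. Known chlamydiae replicate only inside eukaryotic cells, yet ours falls from 33% to 3% after bleaching. Could we be seeing only infectious particles stuck to the surface? Released particles could explain the filtrate's 6%, but they must be produced inside a host. An unnoticed protist is possible, although the dinoflagellate is the only known host present and carries the strong signal.

Could the fall just reflect other taxa rising? If bleach only removed outside DNA, all protected residents would gain share together. Instead, the chlamydia-to-Labrenzia ratio drops from 33/12 = 2.75 to 3/35, or about 0.09. So the wash may be penetrating or rupturing host cells and destroying internal DNA too. Six consistent flasks cannot exclude that, because each gets the same treatment.

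That also weakens our case for Labrenzia. It might be inside, but it could equally be sheltered in wall material or surface matrix, and its share could rise while its actual abundance fell. Marinobacter is easier, since its decline from 40% in filtrate to 4% on rinsed cells does not depend on bleach.

We should list Marinobacter as mainly free-living or loosely attached, the chlamydia as probably intracellular, and Labrenzia as closely cell-associated, with inside versus surface unresolved. We can be fairly confident of the first two, but only of association for the third. Our one precaution is a table footnote explaining that these locations are inferred without imaging, and that the chlamydial assignment rests on its obligate intracellular biology despite its depletion by bleach.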